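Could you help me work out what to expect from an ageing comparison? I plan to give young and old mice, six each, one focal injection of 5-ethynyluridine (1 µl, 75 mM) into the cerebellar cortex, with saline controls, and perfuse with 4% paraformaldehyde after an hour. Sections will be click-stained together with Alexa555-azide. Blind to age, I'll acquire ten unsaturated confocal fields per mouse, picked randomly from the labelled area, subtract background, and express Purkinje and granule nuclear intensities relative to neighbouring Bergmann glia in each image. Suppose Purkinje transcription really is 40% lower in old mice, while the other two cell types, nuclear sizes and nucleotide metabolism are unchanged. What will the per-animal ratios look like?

Your ratios rely on neighbouring cells seeing the same EU supply. Concentration will fall away from the injection, and if uptake or phosphorylation saturates differently between cell types, the ratios could drift with distance. However, Bergmann glia sit right beside Purkinje cells, and you sample both ages the same way with nucleotide metabolism unchanged. To erase the decline, field position would have to inflate the Purkinje ratio by about two-thirds in old mice alone. Some extra scatter is much more likely.

Lipofuscin could also brighten old Purkinje cells in the Alexa555 channel. It is cytoplasmic, though, so confocal nuclear outlines should exclude nearly all of it, and old saline controls will reveal any spillover.

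After an hour, nuclear signal should mainly reflect new RNA, so expect the per-animal Purkinje-to-Bergmann ratios in old mice to centre on roughly 0.6 times the young value. If young mice averaged 2.0, for illustration, old mice would average about 1.2. Granule-to-Bergmann ratios should be similar at both ages, though not necessarily equal to one. Differences in injection and staining will largely cancel, leaving the ratios tighter than the raw intensities.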